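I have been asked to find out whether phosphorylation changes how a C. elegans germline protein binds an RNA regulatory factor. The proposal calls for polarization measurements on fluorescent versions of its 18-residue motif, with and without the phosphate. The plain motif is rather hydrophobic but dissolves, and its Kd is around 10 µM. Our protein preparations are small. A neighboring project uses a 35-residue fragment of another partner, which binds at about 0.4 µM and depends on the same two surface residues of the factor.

Polarization reports how much fluorescent peptide is bound, and anything competing for its site can be measured through that signal. Neither of my motifs needs a dye, then. Labeling them could make them insoluble, and half binding would take around 10 µM of our scarce protein.

The shared surface residues make the other partner a good tracer candidate. I will label its 35-residue fragment without trimming it, and order both motif forms unlabeled. I cannot assume it tolerates the dye, so I will check solubility and measure its Kd first. Total protein should equal that Kd plus half the total tracer, or about 0.43 µM for 0.06 µM tracer if the affinity holds.

The unphosphorylated motif is my displacement control. Taken to about 200 µM, it must give a sigmoidal descent toward free-tracer polarization. Then I will titrate the phosphorylated form and fit both curves to the full competitive equilibrium, because IC50 values overstate inhibition constants. Calorimetry can check the ranking without labels, although its absolute values may differ severalfold.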